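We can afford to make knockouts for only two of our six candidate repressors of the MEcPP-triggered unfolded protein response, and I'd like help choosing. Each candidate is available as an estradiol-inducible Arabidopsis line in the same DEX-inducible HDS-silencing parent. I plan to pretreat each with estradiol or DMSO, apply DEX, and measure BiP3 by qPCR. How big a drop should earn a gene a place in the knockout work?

Set the bar by the parent's drop. Estradiol alone suppresses BiP3 induction here, so all six could pass as repressors while doing nothing.

Run the DEX-treated parent alongside them, with estradiol and with matched DMSO. Score samples as Ct(reference) − Ct(BiP3). From each candidate's mean estradiol-induced change, subtract the parent's, assuming estradiol's own effect is shared. Obtain confidence intervals from the genotype × estradiol interaction, adjusting for six comparisons.

Advance up to two candidates with the most negative differences and intervals excluding zero. If none qualifies, hold the knockout budget.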